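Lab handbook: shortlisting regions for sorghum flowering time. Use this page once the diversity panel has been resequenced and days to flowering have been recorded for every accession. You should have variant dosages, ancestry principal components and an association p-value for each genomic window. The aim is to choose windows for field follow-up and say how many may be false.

1. Cluster tightly linked variants, because their effects cannot be separated.
2. Build five sets of knockoffs, or control genotypes, jointly. Regress each dosage on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fit. This choice matters most. With marginal p-values, even 50-state hidden Markov model knockoffs can overshoot the false discovery target for common and rare variants, probably by missing correlations with causal sites.
3. Score real and knockoff windows identically as −log10(p), including ancestry components because knockoffs do not remove stratification.
4. Take each window's top score minus the median of the others. Among margins of at least t, count R real and K knockoff winners. Select real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ q, your target, since this ratio estimates the error rate.
5. Run hundreds of traits with planted causal variants through everything, because generator and score need validating together. Quote q times the selections as a rough error count only if the average false fraction stays within q.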